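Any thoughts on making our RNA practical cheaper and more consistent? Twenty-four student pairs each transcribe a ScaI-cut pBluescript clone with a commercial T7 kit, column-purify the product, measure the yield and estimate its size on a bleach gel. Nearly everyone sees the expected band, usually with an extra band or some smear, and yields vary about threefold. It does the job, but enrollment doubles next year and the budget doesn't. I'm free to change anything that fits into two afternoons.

I'd change the template first. ScaI cuts in the ampicillin resistance gene, so T7 transcribes through the origin, where partial termination probably creates your extra band.

1. Prepare one batch of purified PCR template, including the T7 promoter, for a 500 to 1,000 nt RNA. Place the reverse primer before the origin, using a clone with a longer insert if needed.
2. Run 10 µL reactions with 100 to 200 ng template for two hours at 37 °C.
3. Buy polymerase, NTPs and RNase inhibitor in bulk, and aliquot a master mix to reduce pipetting variation. Assemble at room temperature, since cold spermidine precipitates DNA.
4. Replace columns with DNase treatment and precipitation in 2.5 M LiCl, freezing between afternoons. Keep columns if students lose pellets.
5. Heat samples and RNA ladder in formamide dye at 70 °C for five minutes to reduce smearing.

Pilot it first, with half-volume kit reactions as your fallback.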